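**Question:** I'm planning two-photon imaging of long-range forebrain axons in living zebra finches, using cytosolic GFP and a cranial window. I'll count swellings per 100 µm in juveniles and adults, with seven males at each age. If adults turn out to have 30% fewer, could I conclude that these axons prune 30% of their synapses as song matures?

**Best answer:** The step from "swelling" to "synapse" assigns an identity to a bump, and cargo can raise a bump as readily as the structure you're after. Purified septin filaments, for instance, bear regular knobs that are probably bacterial lipid. When a deletion removes the knobs, pictures alone can't say whether they were protein or its passenger.

Your missing bumps could similarly be mitochondria or plain thickenings, making you overstate pruning. Adults might also keep synapses on smooth shafts. Both kinds of miscount occur in fixed mouse axons, with mixed results among labs, so for living finches they are possibilities to check.

You could claim 30% fewer varicosities, but no mouse factor will convert that into synapses. After the final session, fix tissue at each age and find the imaged axons by volume electron microscopy. Multiply each density by the fraction of swellings bearing synapses, then divide by the fraction of presynaptic sites your imaging caught. Without those measurements, give the raw densities with a sensitivity range allowing both errors to change with age.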